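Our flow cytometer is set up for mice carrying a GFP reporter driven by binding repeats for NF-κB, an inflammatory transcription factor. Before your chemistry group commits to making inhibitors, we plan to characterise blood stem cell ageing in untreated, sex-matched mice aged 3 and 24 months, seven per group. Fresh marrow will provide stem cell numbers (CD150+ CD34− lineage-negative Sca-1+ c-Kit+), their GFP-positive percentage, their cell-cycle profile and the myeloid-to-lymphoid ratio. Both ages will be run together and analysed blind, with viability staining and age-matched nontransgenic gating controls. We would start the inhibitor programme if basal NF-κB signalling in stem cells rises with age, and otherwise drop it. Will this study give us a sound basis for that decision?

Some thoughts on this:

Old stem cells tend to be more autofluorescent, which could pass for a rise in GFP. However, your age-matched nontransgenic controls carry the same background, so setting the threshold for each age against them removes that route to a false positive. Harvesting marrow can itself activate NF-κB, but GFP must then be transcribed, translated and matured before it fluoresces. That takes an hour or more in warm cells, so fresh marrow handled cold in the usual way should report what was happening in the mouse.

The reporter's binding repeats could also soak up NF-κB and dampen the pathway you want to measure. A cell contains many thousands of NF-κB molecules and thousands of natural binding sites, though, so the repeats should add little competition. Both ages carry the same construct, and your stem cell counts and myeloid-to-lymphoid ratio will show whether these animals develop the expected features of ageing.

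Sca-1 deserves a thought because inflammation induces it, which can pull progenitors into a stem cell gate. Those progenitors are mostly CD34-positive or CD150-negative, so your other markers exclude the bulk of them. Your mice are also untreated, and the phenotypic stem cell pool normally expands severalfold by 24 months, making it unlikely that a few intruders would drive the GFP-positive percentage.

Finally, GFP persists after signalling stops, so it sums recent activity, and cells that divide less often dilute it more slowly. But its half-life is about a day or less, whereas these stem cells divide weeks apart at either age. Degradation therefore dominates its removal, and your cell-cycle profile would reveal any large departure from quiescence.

Degradation is not the only way to lose a green stem cell, though. What if NF-κB activity changes the identity you are gating on? Inflammation pushes stem cells to differentiate, so activated old cells could become CD34-positive and disappear from your count. Those left behind might signal steadily but too weakly to score as positive. Since you would abandon the programme on a negative result, that possibility matters.

Your set-up cannot tell us whether the readout actually fails. There is experimental evidence that it can, with the positive percentage dropping in aged stem cells as the pathway's own markers climb. Neither mechanism is confirmed, and it is unclear how widely this applies across reporter lines.

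So I would not decide from this study as it stands. Use the same marrow to measure phospho-p65 in the lineage-negative Sca-1+ c-Kit+ pool and NF-κB target transcripts in purified stem cells. Commit to inhibitors if those rise, even if GFP falls. I am fairly sure you need these measurements to avoid a false rejection.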